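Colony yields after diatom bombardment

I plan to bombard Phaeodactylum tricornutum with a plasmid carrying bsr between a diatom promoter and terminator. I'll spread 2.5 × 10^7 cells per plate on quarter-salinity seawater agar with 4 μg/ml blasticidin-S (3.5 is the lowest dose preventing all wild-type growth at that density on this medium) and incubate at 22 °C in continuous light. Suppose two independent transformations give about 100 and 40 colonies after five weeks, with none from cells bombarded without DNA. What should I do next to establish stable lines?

Follow the plasmid from the particles onwards. Most never reaches a nucleus, and much of what does is degraded or diluted away. Those cells may express bsr briefly, but should not sustain a colony for five weeks. The remainder integrates, sometimes fragmented, and cells with a working cassette become your colonies.

Could colonies arise without it, given that 4 μg/ml is only just above the threshold? Escapes or spontaneous mutants would need to appear by the dozen to change your interpretation. They should also appear after bombardment without DNA, where you found none, so they are unlikely to contribute much. The difference between 100 and 40 is ordinary for particle delivery.

At picking, you could carry over sensitive neighbours sheltered by a colony's breakdown of the drug. Restreaking leaves those behind, along with residual plasmid that could mislead PCR.

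Treat these as mostly true transformants. Pick roughly a dozen from each transformation onto fresh quarter-salinity plates with 4 μg/ml blasticidin-S, purify single colonies, and confirm bsr by PCR alongside wild type. Passage several without drug and then rechallenge to check stability. Keep and cryopreserve independent lines, maintaining selection at the same salinity, since extra salt weakens it.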